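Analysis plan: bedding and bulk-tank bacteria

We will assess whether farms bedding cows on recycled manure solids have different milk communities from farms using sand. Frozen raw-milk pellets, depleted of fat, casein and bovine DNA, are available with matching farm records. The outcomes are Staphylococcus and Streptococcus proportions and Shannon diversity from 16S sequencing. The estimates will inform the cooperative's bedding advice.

All three outcomes depend on lysis, which will be settled before farms are compared. Bead-beating alone, however vigorous, can depress each while giving normal amplicon yields. Extraction effects can rival differences between milks and could distort the bedding estimate.

Pellets will therefore receive lysozyme and 100 U mutanolysin for 30 minutes at 37 °C, followed by 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C. They will then be heated at 70 °C for 10 minutes, beaten and column-purified.

Because extra force need not improve accuracy, we will test 10 seconds at 4 m/s against six 30-second runs at 6.5 m/s on a digested whole-cell standard containing staphylococci, streptococci, Gram-negatives and Corynebacterium. The setting closest to its known composition will be used throughout.

As the benefit of digestion is inconsistent across laboratories, the analyst will first check it on replicate portions of one milk. Each outcome will then be compared between bedding groups, with farm as the unit and diversity expressed as exp(−Σ p ln p), where p is each taxon's proportion.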